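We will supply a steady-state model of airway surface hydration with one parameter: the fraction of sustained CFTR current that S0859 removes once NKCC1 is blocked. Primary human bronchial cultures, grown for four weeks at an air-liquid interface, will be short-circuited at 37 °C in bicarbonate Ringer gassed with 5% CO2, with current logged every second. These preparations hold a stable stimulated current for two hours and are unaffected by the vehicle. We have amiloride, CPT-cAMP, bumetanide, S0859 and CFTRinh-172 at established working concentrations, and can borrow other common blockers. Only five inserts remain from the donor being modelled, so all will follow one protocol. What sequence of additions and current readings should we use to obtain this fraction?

With five inserts on one protocol, each must serve as its own control. The readings before and after S0859 will also be separated by elapsed time and added solvent, so rundown could masquerade as inhibition. Here, though, stimulated current holds for two hours and the vehicle does nothing. I therefore see no need to sacrifice inserts to time controls or fit a drift correction.

The preceding drugs could still be settling. CPT-cAMP may produce a peak before its plateau, and bumetanide lowers current gradually as intracellular chloride falls. Adding S0859 too soon would credit it with the end of that decline, but logging every second makes a plateau easy to recognise.

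Some current remaining after amiloride may not pass through CFTR, so electrical zero is an unsuitable baseline. The prestimulation current is also unsuitable, because CFTR can be active at rest. CFTRinh-172 added last gives the appropriate floor. S0859 is not perfectly selective for sodium-bicarbonate cotransport, but the parameter is defined by what the drug removes, so that does not undermine it. Borrowing acetazolamide would alter bicarbonate supply and change the quantity being measured.

I will equilibrate the inserts, then add apical amiloride, CPT-cAMP, basolateral bumetanide, basolateral S0859 and finally apical CFTRinh-172, leaving every drug in place and averaging the last minute of each plateau. The fraction is the bumetanide plateau minus the S0859 plateau, divided by the bumetanide plateau minus the CFTRinh-172 plateau. This expresses the loss as a share of the CFTR current remaining after NKCC1 blockade. I will calculate it for each insert and give the model the mean and spread for this donor. My two precautions are to require a flat trace for several minutes before each reading and to finish within two hours of stimulation. I am confident that this ordinary sequence measures the intended fraction, although its precision will depend on how much current bumetanide leaves.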